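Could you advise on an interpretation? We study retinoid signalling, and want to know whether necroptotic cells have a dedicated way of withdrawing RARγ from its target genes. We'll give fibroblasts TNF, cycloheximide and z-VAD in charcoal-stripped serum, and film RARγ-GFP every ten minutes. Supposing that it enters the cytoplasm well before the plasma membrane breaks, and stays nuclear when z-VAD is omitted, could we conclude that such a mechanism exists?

"Dedicated" is a claim about what happens to other proteins, and your films would contain only one. During cell death, a protein may leave the nucleus selectively or in company. Early timing doesn't distinguish these, since an intact cell surface says little about what the nucleus is retaining. Nor does dependence on one drug, which might be needed for the whole wider release.

You would therefore risk proposing an RARγ switch where there is none. In fact, your cocktail releases RARα too, though nobody knows how. The selective case is TNF plus Smac mimetic, which moves RARγ within two hours and leaves RARα in place. As designed, your experiment would support only relocation, with specificity untested.

Film RARα-GFP in the same fibroblasts, at similar expression and the same intervals, under every treatment, and add TNF plus Smac mimetic as a likely selective reference. Compare each receptor's cytoplasmic fraction with untreated replicates, then check the endogenous proteins by fractionation. If both move under your cocktail, say that release is not specific to RARγ, and call it leakage only if a direct test, such as an inert nuclear reporter, supports that.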